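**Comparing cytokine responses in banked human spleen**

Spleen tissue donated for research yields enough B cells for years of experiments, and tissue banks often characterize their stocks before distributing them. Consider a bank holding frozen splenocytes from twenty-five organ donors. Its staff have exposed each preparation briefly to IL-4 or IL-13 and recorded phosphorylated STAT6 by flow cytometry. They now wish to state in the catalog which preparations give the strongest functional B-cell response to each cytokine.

A functional rating should rest on a downstream product, such as CD23. Early phosphorylation can misorder preparations because individuals express different amounts of IL-13Rα1-LOR1a. This receptor variant has an abbreviated cytoplasmic tail. It sustains STAT6 phosphorylation, yet drives many genes poorly and antagonizes the normal receptor. Equal early signals can thus lead to unequal outcomes, however precisely they are measured.

Begin by recovering B cells from thawed splenocytes through negative selection. Use a few preparations to titrate each cytokine, starting at 20 ng/mL, and to compare one day of culture with two. Where CD23 positivity approaches its ceiling, decrease the concentration or use median CD23 fluorescence with background subtracted.

Next, divide every preparation into cytokine-treated and untreated cultures. After about 24 hours, or the interval chosen in the pilot, stain for viability, CD19 and CD23. Rank the preparations separately for each cytokine by

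**Induction = T − U,**

where T and U are the percentages of live B cells bearing CD23 in the treated and untreated cultures at the same harvest. A reading taken at isolation cannot replace U, because it differs greatly among donors and falls once cells are cultured.

A separate aliquot, fixed after 30 minutes of stimulation, supplies pSTAT6 as a secondary measure. Plot induction against it. Strong phosphorylation with scant induction suggests a fault further along the pathway, while loss of both also raises doubts about cell quality. Reassay the extremes from a second vial. Discordant preparations can be examined by RT-qPCR specific for each receptor isoform, using RNA taken at the CD23 harvest because the isoform ratio drifts in culture.

Donor evidence is scarce and concerns blood cells given IL-13, so the bank's own plot is the test for spleen. Support for IL-4 comes from engineered cells, and its alternative route through the common gamma chain receptor may narrow the discrepancy. The resulting ratings are not established predictors of IgE secretion or allergy.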